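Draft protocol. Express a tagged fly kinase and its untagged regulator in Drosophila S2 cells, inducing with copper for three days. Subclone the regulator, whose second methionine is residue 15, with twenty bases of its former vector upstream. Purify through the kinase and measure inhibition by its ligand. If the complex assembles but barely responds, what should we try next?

Comments. Assembly shows that a subunit can bind, which doesn't establish that it is whole. In mammalian cells, limited evidence suggests that leftover sequence before a gene can yield mainly shortened protein, probably from a later start, with binding retained and regulation lost.

In fly cells this is only a suspicion. Still, your twenty bases might favour residue 15, making a responsive kinase seem insensitive. Test for truncation before changing the assay or believing the negative.

1. Delete the vector remnant, retaining a suitable initiation context and the native second residue.
2. Build a control starting at residue 15.
3. Run the original, cleaned and control complexes together on a gel resolving 1.5 kDa. An original band matching the control would suggest truncation, which mass spectrometry can check.
4. Titrate all three beside the kinase alone. If the remnant is responsible, removing it should restore inhibition.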